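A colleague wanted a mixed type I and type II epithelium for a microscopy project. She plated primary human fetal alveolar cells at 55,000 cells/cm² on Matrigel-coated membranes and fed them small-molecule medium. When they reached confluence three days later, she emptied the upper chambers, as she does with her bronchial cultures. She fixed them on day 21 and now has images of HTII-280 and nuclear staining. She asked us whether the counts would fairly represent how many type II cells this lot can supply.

Her counts will probably understate what the lot can supply. In these fetal cultures, confluence marks the completion of a type I-like sheet, while most HTII-280+ cells have yet to appear on top. Submersion favors their accumulation, so her bronchial routine removed the better condition just when it was needed.

She should repeat the culture with both chambers filled until day 14, when something like a tenth of the cells may be type II. She should then remove the apical medium and image between days 21 and 28. Air exposure at that stage maintains the population while improving junctions and surfactant production. Staying submerged indefinitely would not help, since the population tends to fall in the third week.

The schedule has little independent confirmation, and she will have to measure how much the early lift costs her. She can fix early-lifted, late-lifted, and never-lifted inserts at the same age and calculate 100 × HTII-280+ cells / total nuclei for each. Counts per area will show whether a higher percentage merely reflects the loss of other cells.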